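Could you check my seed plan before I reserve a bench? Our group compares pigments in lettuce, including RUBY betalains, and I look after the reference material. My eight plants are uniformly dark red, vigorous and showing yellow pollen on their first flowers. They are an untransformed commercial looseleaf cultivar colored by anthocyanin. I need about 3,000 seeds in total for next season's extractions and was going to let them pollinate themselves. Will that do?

Bagging the flower stalks and letting them self is the usual first choice, and it suits your plants. Dark red color warns of poor seed set when it comes from strong RUBY expression under the lettuce ubiquitin promoter, which appears to cause male sterility and calls for wild-type pollen. Your cultivar has no transgene and makes ordinary anthocyanin, so that concern does not apply. Use breathable bags, collect heads as they dry, and count the filled seed. At roughly a thousand seeds per plant, eight should comfortably meet your target.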